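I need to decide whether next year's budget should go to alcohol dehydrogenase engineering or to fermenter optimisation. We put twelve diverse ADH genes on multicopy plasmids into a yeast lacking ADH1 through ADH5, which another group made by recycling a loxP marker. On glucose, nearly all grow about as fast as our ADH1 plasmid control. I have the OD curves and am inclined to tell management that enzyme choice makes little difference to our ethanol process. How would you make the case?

Curves like yours arise when an introduced enzyme relieves a metabolic block and cells speed up until something else limits them. Equal rates can therefore mean equal enzymes, or a host that cannot grow faster with any enzyme. Your ADH1 control shares that host, so settle this before moving the money.

1. Get the construction records. Repeated Cre-loxP recycling can rearrange chromosomes even when every deletion checks out. If you edit yeast routinely, start a replacement now.

2. Grow the true wild-type parent, the knockout with empty vector, and the knockout with ADH1 in the same glucose medium. This comparison matters most. Fit µ as the slope of ln(OD) against time in exponential phase.

3. Calculate recovery as µ(ADH1 rescue)/µ(wild type). Burden and expression level can lower it, so there is no sharp threshold. Still, recovery of only a third or so, together with your clustered rates, would make the host suspect.

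4. In that case, use Cas9 to make only the necessary deletions in a healthy parent, ideally your production strain. Remove the main gene, ADH1, last, maintain the cells on a carbon source they can respire, and cure the guide plasmids. Repairing one likely fault in the old strain may not be enough.

5. Repeat the three controls, then test all twelve genes. The present leaders may owe their places to noise.

6. If rates still cluster, or recovery was good from the outset, measure ADH activity in extracts. That shows whether the enzymes are alike or growth simply does not respond to their differences.

7. Measure ethanol yield and by-products, since a slower strain may make a better product. Confirm the finalists at production copy number, where their order may change.

Evidence for this kind of host effect is limited, and poor recovery does not prove a rearrangement. Running the same plasmids in both hosts will show whether yours concealed differences. Drop the enzyme work only if the candidates remain equivalent in growth and products in a host that recovers well.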